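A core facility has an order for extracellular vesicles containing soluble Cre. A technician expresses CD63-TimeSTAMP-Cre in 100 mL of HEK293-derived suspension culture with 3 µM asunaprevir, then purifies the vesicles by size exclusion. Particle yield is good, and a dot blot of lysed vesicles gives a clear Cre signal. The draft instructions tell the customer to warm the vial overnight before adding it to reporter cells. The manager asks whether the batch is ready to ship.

A quick approval would mistake total Cre for soluble Cre. A dot blot cannot tell them apart, and nearly all the Cre in this batch is probably still attached to CD63.

**1. Why won't the customer's overnight incubation release it?**

Vesicles formed in asunaprevir remain almost wholly uncleaved after purification, even following several days at room or body temperature. Residual inhibitor is only a possible explanation, since vesicles made without it also stop cleaving. Poor release has to be corrected in a new production run.

**2. How should the replacement be made?**

The essential change is to exclude asunaprevir from transfection onward. The linker apparently cuts slowly enough for some Cre to be sorted while still anchored. Collect at roughly 48 hours, purify, and freeze or use the material without warming it first. Low doses and pulses of drug are untested and would have to outperform the untreated culture.

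If recloning is possible, try a Synechocystis DnaB mini-intein, which tends to load more free Cre. Include C1A to block N-terminal cleavage and S155D to favor release. It needs no maturation step either.

**3. What should be checked before shipping?**

Run a western blot of lysates and equal particle numbers, with the drug-treated batch as the uncleaved reference and unanchored Cre as a sorting control. Look for free Cre near 38 kDa and the TimeSTAMP fusion near 100 kDa. Report free/(free + fusion), but select on free Cre per particle. The evidence supports rankings rather than exact percentages, so also compare 0 and 24 hours at 37 °C in-house. Luminal Cre should survive added protease unless detergent is present.

Test delivery separately. Titrate chloroquine around 50 µM to aid endosomal escape, watch viability, and read the reporter at 48 hours, using fusogen-bearing Cre vesicles as a positive control. Delivery is established only for the intein design with chloroquine.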